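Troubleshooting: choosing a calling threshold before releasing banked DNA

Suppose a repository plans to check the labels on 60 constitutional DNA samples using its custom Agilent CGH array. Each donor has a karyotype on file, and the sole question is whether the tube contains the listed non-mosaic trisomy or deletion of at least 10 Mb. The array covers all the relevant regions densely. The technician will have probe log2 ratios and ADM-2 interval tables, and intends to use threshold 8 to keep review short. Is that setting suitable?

Yes, threshold 8 suits this job.

It causes trouble when small variants matter. On the custom design where the trade-off is known, moving from 6 to 8 loses roughly half the true calls, mostly those of two to five probes, although that fraction counts unvalidated database matches as true. The ADM-2 score rises approximately as the absolute mean log2 ratio times the square root of probe count, divided by noise, so short events have little margin.

Here, every imbalance of interest is non-mosaic, densely covered and at least 10 Mb long. Such events shift a great many probes, and threshold 8 finds them. Lowering it would add review work without helping to check the labels. Long, shallow artifacts can also score well, however, so they still need screening out.

1. Check the derivative log ratio spread. Aim for 0.2 or less, and repeat with fresh or repurified DNA at 0.3 or more. These are practical limits that have not been shown to outperform others.
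2. Run ADM-2 at threshold 8 with Fuzzy Zero off.
3. Retain intervals with two or more probes and an absolute mean log2 ratio above 0.3.
4. Require at least one third of the probes to lie above +0.5 for a gain or below −0.8 for a loss.
5. View each whole profile with a second trained reader, including rejected intervals and the region named on the label. The amplitude screen can reject a real deletion, so look at the probes before declaring a mismatch.
6. Compare the result with the karyotype on file, and confirm any discrepancy you intend to report by an independent method such as qPCR.

Go ahead with threshold 8 for all 60 samples.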